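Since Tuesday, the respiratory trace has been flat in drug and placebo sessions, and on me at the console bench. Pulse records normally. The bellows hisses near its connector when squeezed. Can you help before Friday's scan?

That hiss almost certainly means a leak, so pressure changes aren't reaching the sensor.

1. Ask for a spare bellows and hose today, from your service engineer or a neighbouring scanner.
2. Reseat the connector and inspect any O-ring. To locate the leak, detach the sensor, block the outlet, dab on soapy water and squeeze gently.
3. If the hose end is split, trim a centimetre and refit it. Replace a cracked connector or bellows.
4. Test on yourself with deep breaths and a breath hold, and check the saved file. If it's airtight but still flat, try another sensor unit.

Failing that, use a separate MR-compatible belt or nasal capnography on Friday. Flag the sessions since Tuesday as missing respiration, and check earlier traces for fading amplitude.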